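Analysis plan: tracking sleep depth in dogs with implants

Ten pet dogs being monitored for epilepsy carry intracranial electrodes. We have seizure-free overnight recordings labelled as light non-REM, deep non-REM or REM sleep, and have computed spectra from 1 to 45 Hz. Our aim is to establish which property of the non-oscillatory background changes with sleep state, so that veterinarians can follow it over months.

Our primary endpoint will be knee frequency, k^(1/χ), obtained by fitting peaks together with log10 P(f) = b − log10(k + f^χ). Straight-line slopes would confuse where the spectrum bends with how fast it then falls. We expect the knee to drop in deep sleep while χ stays almost constant across sleep states, following neither the broadband nor the 30–45 Hz slope ranking. Because support is exploratory and comes from people, we will verify both predictions within dogs, using paired knee contrasts and a preset equivalence margin for χ.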